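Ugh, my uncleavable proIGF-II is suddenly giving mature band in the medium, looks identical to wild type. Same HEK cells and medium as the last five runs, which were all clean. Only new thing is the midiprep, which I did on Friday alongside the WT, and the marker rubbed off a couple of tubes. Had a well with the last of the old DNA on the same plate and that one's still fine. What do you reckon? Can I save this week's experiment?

Most likely the tubes got swapped and you transfected wild type, or some got into the mutant prep. The old DNA behaving on the same plate clears the cells and medium.

Send both Friday preps for sequencing across the cleavage site, checking for mixed peaks. If the mutation changes a restriction site, a digest will tell you today.

You can probably save some of it. If it's a clean swap, your "WT" wells should show only precursor, and you can relabel once sequencing confirms it. If both are wild type or mixed, drop the new mutant wells and keep the old-DNA well as one replicate.

Meanwhile, split cells for a repeat and retransform from the old tube (a rinse of the empty one usually works). Prep a single colony and sequence before transfecting.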